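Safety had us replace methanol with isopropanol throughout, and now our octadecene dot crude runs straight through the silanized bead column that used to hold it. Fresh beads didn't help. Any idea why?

Isopropanol is most likely dissolving the oil that holds your dots on the column. Methanol barely mixes with octadecene, so the oil wets the hydrophobic beads and keeps the dots in a film. Without that film, even dots that precipitate wash through, because they do not adhere on their own. Fresh beads cannot change that.

You need two liquid phases again. I would try these in order:

1. Ask whether acetonitrile is allowed, and start with it neat at your old ratio. It preserves the film, though it extracts impurities less well than methanol.
2. If you must use isopropanol, raise its polarity with water, screening about 2, 5 and 10% by volume for the least that makes the oil separate and coat the beads. This is less certain to work, and check the emission because some dots are sensitive to water.

Ethanol is a poor choice for loading because it also dissolves too much oil and ligand, but that makes it a good final wash.

Screen in vials first by mixing about 100 µL of crude with each candidate at your usual ratio, adding about 1 mL of beads and looking under UV. You want glowing beads and nearly dark liquid. Clear, glowing liquid or loose flocs suggest the oil has dissolved and you need a more polar mixture. Free droplets mean poor wetting or too much oil, so try more beads and, on the column, less crude and half the flow.

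Equilibrate the bed with about five column volumes of the winning solvent and use it for the main wash too, because neat isopropanol could release what you have just captured. Start with half your normal load. After the main wash, rinse briefly with ethanol, stopping if the outlet glows. If you used water, blow out the remaining wash with nitrogen before eluting with your usual solvent, to limit emulsions.

Save the material that ran through, as ethanol or acetone and a centrifuge should recover the dots. That also gives you a fallback purification while you ask Safety about using methanol in a closed system inside the hood.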